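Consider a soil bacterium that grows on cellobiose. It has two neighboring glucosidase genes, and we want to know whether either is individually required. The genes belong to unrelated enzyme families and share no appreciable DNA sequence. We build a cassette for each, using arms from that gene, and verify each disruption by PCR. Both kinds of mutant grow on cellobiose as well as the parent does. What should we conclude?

We should conclude that neither gene is individually required under these conditions. You would hold back if these were identical repeats targeted by one cassette, because every recovered clone might have lost the same repeat while the important one survived. But these neighbors have unrelated sequences. Each cassette had a single destination, and we have a verified mutant for each gene. We therefore read the growth curves in the usual way. To learn whether the two enzymes cover for each other, we would next make the double mutant.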